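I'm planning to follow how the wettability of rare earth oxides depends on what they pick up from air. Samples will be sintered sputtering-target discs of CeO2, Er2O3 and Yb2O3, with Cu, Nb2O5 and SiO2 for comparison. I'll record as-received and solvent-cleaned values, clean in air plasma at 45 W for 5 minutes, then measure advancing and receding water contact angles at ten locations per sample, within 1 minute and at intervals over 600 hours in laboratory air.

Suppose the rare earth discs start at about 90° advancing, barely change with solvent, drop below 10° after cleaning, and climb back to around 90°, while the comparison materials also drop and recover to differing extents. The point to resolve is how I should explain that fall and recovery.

A water droplet responds mostly to the outermost nanometre, so I am looking for something that plasma removes and air restores. Adsorbed organics fit well. Clean oxides have polar surfaces that bind water, while a thin hydrocarbon layer can bring the advancing angle to about 90°. The weak effect of solvent doesn't trouble me, because strongly bound species such as carboxylates survive rinsing, and solvents can leave residues of their own.

Could the plasma instead be creating an artificially wettable surface? It does add hydroxyl groups and may alter defects, particularly in ceria. But these oxides hydroxylate in humid air anyway, and a hydroxylated surface is the relevant clean state for contact with water. To explain the recovery without contamination, I would need them to become about as nonpolar as a plastic while sitting in moist air. That is unlikely, and a ceria redox change would not explain the same behaviour in Er2O3 and Yb2O3. The fall and recovery on chemically different comparison materials also favour a shared airborne cause, although copper will be oxidising too.

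I also wonder about the sintered texture. Roughness and pores can lower a wetting angle and increase hysteresis, so they could affect the exact values and the ranking of materials. However, five minutes of mild plasma will hardly reshape a ceramic, and room air will not rebuild its texture. That cannot account for a reversible swing of 80° on the same disc.

I would explain the fall as removal of adsorbed organics, exposing a hydrophilic, hydroxylated oxide, and the recovery as readsorption of airborne hydrocarbons. The original 90° is then a property of the air-aged surface, and differing recoveries plausibly reflect how much organic material each surface retains. Since the angles identify the adsorbate only indirectly, I would use XPS to confirm that hydrocarbon carbon falls and returns with them.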